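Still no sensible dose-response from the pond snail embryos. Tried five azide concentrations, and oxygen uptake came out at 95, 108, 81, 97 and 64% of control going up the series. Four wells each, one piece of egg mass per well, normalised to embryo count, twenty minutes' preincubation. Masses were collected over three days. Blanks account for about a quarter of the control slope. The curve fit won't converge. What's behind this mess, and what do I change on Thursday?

Most likely, variation between egg masses is swamping a weak azide effect. Respiration climbs as embryos develop, so counting them won't correct for three days' age difference. Twenty minutes may also be too short for penetration through jelly and capsules, and your sizeable blank adds noise. Only the top dose looks like real inhibition, leaving the fit with no lower plateau.

On Thursday, use embryos at one stage, roll the capsules free of jelly, rinse them, and spread each mass across all treatments. Measure each well before and after dosing, then express its blank-corrected ratio relative to the same ratio in controls. That pairing is the most useful change, because it cancels differences in size and number.

Use six wells per dose if possible, with half-log steps reaching 30 times your present maximum, and preincubate for an hour. Hold pH constant, since azide enters mainly as hydrazoic acid, and never acidify stocks or waste. Filtered, temperature-equilibrated medium and more embryos per well should bring blanks nearer 10%.

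If you can, follow one high dose for two hours on Wednesday. Deepening inhibition means you need longer exposure, while an early, shallow plateau suggests more azide. If higher doses don't help, try 1 mM cyanide, handled in a hood. Many molluscs have an alternative oxidase, which can sustain or even raise uptake under cyanide. That may not apply to your embryos, so if uptake persists, check whether salicylhydroxamic acid removes it. Add it on top of the cyanide, since alone it can stimulate uptake too.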